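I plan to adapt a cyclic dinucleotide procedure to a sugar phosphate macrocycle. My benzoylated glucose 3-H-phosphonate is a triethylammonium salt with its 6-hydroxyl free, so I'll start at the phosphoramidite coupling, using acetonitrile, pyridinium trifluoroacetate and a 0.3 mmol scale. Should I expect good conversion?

You're borrowing a procedure minus its opening step. Steps often have unadvertised effects, and what follows may rely on them just to get a reactant into solution.

The original opens with dichloroacetic acid and then pyridine. A nucleoside triethylammonium H-phosphonate that misses this can barely dissolve, and couples poorly even with more activator or ethylthiotetrazole. Treatment improves solubility and allows coupling without added activator, probably by changing the salt form and leaving pyridinium dichloroacetate behind. That rests on one nucleoside, so low conversion with your sugar is only a suspicion, but you could mistake it for an unreactive alcohol.

See whether your salt dissolves at 0.1 M in dry acetonitrile, confirm acid tolerance, and compare both routes on small portions. Give one 10 equivalents of water and 9 of dichloroacetic acid in dichloromethane for 10 minutes, then 18 of pyridine. Evaporate, co-evaporate three times with acetonitrile, and couple unwashed, adding no activator. Unless the direct route matches it by phosphorus NMR, keep the treatment, trityl or no trityl.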